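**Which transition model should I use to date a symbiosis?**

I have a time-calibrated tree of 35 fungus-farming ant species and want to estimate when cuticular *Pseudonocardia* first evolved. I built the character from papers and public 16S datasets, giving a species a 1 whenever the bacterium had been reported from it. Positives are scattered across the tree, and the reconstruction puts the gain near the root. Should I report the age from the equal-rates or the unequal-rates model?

Recode the tips before comparing models. A few wrong positives on early branches can push the origin back by tens of millions of years under either one.

Your rule admits captive ants, which can acquire *Pseudonocardia* that they lack in nature. It also admits whole-ant extracts, where closely similar gut populations can masquerade as cuticular ones, particularly in early-diverging lineages.

Trace each record's time in captivity, tissue, detection method and number of colonies. Assign 1 for consistently positive field cuticles. Assign 0 for adequately sampled negative field cuticles, noting any captive cuticular positives as probable laboratory acquisitions. Assign "?" where you have only captive or whole-body records. Keep gut carriage and cuticular Actinobacteria in general as separate characters, since a white bloom does not identify a genus.

Then fit both models under progressively stricter evidence rules, with sporadic carriers coded each way and with counts both rarefied and unrarefied. Report how far the date moves. Tissue-specific field evidence is geographically narrow, so many unknown tips and a wide age range may be the honest result.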